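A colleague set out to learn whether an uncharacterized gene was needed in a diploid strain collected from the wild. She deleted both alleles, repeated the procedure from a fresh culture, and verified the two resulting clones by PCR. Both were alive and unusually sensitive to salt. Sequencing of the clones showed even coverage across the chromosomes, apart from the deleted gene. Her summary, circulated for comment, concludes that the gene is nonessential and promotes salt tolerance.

A diploid can become homozygous over most of a chromosome while keeping two copies of it. Such loss of heterozygosity leaves coverage flat and PCR results as expected. It can also appear in every independent null, whether because editing provokes it or because other cells die without the gene. Her checks therefore establish neither conclusion.

The main omission is a comparison of alleles with the immediate parent. She should sequence it, along with single-allele deletions and other edits made by her method. For every site heterozygous in the parent, she should graph each strain's fraction of alternate reads against genomic position. Affected tracts will sit at 0 or 1 instead of one half. Tracts equally common among controls would implicate the technique. A haplotype fixed in the nulls alone would suggest selection, although two clones could easily coincide.

With heterozygosity preserved and no other worrying changes, she can report dispensability under her conditions. If both clones carry large tracts, the parent's need for the gene is unknown. Adding it back to each clone would test salt tolerance in that background, but would leave essentiality unanswered.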